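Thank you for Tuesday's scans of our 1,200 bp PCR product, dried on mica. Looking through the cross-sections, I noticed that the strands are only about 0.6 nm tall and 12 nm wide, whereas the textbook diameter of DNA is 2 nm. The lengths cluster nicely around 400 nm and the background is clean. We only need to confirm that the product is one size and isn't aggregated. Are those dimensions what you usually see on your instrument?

Yes, those are typical dimensions for double-stranded DNA dried on mica, which usually measures about 0.4 to 1 nm tall and 10 to 20 nm wide. Nothing here suggests a problem with your sample or the scans.

The height comes out low because the DNA is flattened by adsorption and drying, compressed by the tip, and partly buried in a thin layer of water and salt. The width comes out high because the tip is much broader than the DNA, so its sides touch the strand before its apex does. Width therefore mostly reflects tip sharpness and will vary between probes.

Length is the measurement to trust. At 0.34 nm per base pair, 1,200 bp should be about 408 nm, which agrees very well with your 400 nm. Aggregates would appear as clumps, networks or bundles noticeably taller than the individual strands.

Separate strands of uniform height with one cluster of lengths give you the confirmation you need, so you can go ahead with the product. For your records, keep a representative image and a length histogram, ideally from about 100 molecules traced along their contours, and label the 0.6 nm as an apparent height.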